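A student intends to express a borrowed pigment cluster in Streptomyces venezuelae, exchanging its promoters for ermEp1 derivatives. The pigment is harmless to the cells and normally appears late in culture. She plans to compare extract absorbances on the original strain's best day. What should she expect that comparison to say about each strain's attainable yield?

Titre at time T equals net production rate integrated from inoculation to T. For a steady rate r, that is r × (time spent producing before T). One reading cannot separate rate from duration or reveal later gains.

Such swaps can delay production of self-toxic pamamycins in Streptomyces albus, but her harmless, late pigment could instead come earlier. She must therefore measure timing. She should track pigment and biomass in matched triplicates of each strain, parent included, twice daily until production stops, then try strain-specific harvests if the curves are displaced.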